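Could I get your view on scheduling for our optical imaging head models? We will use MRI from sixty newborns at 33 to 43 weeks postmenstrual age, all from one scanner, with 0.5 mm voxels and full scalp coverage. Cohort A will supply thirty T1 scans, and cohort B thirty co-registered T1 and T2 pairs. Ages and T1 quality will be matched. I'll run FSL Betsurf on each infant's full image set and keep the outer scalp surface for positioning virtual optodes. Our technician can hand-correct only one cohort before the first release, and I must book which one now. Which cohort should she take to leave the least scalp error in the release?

It helps to begin with the heads Betsurf was designed for. It starts from a brain surface, samples intensity along lines running outward, and places boundaries using rules suited to adults. Those rules expect a fairly thick, dark skull beneath a distinct, bright scalp. Adding T2 helps mainly because fluid and bone, both dark on T1, become separable. That makes it tempting to assume cohort B will need less correction.

However, separating fluid from bone improves the inner skull, and you are keeping only the boundary between skin and air. A newborn's T1 should still show that edge well, since subcutaneous fat is bright and air is dark. The scalp is thin, especially at 33 weeks, but 0.5 mm voxels should resolve it. Age, coverage, scanner and T1 quality are shared, so none favours either cohort. Cohort A therefore lacks little that you need.

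Now consider whether the extra image is harmless. A newborn's watery brain and surrounding fluid are very bright on T2, while the thin scalp can be comparatively faint, and the skull is barely a gap, with no bone at the fontanelles. To the extent that T2 influences the scalp fit, adult intensity rules risk drawing the surface inward or leaving it irregular. Movement between scans matters less, since your pairs are registered, but good alignment cannot repair unsuitable contrast.

So T2 has little room to improve this particular surface and a plausible way to worsen it. If the fit is governed almost wholly by T1, the cohorts will tie and either booking serves equally well. If T2 has real influence, harm seems likelier than benefit.

Book her for cohort B, the paired scans. Newborn T2 contrast risks misleading Betsurf, while T1 alone should locate the outer scalp reasonably well. I am only moderately confident, because this follows from how the method works and the difference could be small.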